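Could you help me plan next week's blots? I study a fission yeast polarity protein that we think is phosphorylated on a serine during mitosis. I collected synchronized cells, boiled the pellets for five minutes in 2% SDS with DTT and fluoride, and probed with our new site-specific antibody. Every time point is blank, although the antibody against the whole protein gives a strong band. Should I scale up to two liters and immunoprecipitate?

Check the extraction before scaling up. Boiling cells in SDS can eliminate a phospho-signal while sparing the total signal, even with fluoride present, and an immunoprecipitate could inherit that loss.

Divide one mitotic culture, pellet it cold, and freeze both pellets in liquid nitrogen. Boil one as before. Suspend the other in 300 µl of cold 50 mM Tris pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100, 50 mM NaF, and protease inhibitors. Beat it with 0.5 mm glass beads for three one-minute rounds, chilling between them. Add loading buffer, then heat only half at 95°C for five minutes. Run 50 µg of all three preparations together and compare phospho-to-total ratios.

A band unique to bead lysis means your negative depended on preparation. Verify it against a viable mutant lacking the serine, and stop heating if the heated half loses it. If nothing appears, check recovery by adding phosphorylated recombinant protein before lysis, then consider enrichment.

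Evidence for this loss is narrow, so keep boiling if it performs equally well.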